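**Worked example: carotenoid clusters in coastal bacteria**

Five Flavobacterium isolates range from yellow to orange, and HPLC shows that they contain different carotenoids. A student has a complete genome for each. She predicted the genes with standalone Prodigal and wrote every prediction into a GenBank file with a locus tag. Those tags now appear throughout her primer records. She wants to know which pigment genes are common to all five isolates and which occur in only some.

When antiSMASH receives an annotated record, it works from the genes supplied and does not look for others. The history of the file therefore matters. If it comes from default Prokka, coding sequences that overlap predicted RNAs have been removed, sometimes on the strength of a poor tRNA call on the opposite strand. A conserved gene can then seem to be lost, and the remedy is to let antiSMASH predict genes from unannotated DNA.

These files, however, contain every prediction from standalone Prodigal. That program does not predict RNAs, and no later step filtered its output. It is also the gene caller that antiSMASH would use on the raw sequence. The student should therefore proceed with her existing annotations and keep her locus tags.

First, she runs each file through the program:

`antismash --taxon bacteria --genefinding-tool none --cb-knownclusters --output-dir isolate_A isolate_A.gbk`

Second, she locates the carotenoid cluster among the terpene regions, using any KnownClusterBlast matches and similarity to characterised enzymes to suggest gene functions. She also reads a little beyond the reported boundaries, which are approximate.

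Third, she groups corresponding genes across the five isolates by protein similarity and gene order. Both are useful because carotenoid pathways can contain related enzymes with different jobs. Each group becomes a row of her table, with locus tags in the cells.

Fourth, she follows up each empty cell with a tblastn search of the whole genome and inspects the expected position. This is ordinary care in any comparison, as a gene may have moved or acquired a frameshift.

Finally, she scores the genes as present, disrupted or absent, noting any that lie outside the cluster. Her genomes are complete, so no entry is left unresolved by a contig end. Differences that track the HPLC profiles are candidates for explaining colony colour, and can then be tested at the bench.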